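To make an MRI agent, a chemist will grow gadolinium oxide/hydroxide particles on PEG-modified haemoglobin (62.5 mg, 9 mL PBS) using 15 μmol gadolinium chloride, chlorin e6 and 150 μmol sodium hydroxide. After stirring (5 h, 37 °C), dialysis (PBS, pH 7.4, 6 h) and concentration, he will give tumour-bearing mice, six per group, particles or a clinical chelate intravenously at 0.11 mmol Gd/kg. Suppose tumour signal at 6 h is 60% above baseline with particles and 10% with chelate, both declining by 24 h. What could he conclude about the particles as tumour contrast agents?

The 15 μmol of gadolinium first meets roughly 90 μmol of phosphate, along with protein carboxylates and then hydroxide. Nearly all should become solid or bound. Some, perhaps much, will be phosphate rather than oxide/hydroxide, which affects the material's description but not the enhancement observed.

Could free metal leak out and reach the syringe? To explain the signal, an appreciable share of the dose would have to dissolve. Gadolinium phosphate is extremely insoluble at pH 7.4, so PBS keeps free ions at trace levels, and dialysis removes small soluble species. Leakage in suspension is therefore an unlikely explanation. Losses to membranes and sediment reduce yield without biasing a dose based on measured gadolinium, although six 20 g mice need about 13 μmol, nearly a whole batch.

After injection, the two agents take different routes. The chelate enters the tumour within minutes and is largely excreted by 6 h. The particles should circulate longer and accumulate gradually in the tumour, with much going to liver and spleen. The 6 h comparison thus reflects delivery and persistence as well as relaxivity, and misses the chelate's peak. Falling tumour signal by 24 h is consistent with washout, but does not establish elimination from the body.

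He could conclude that the particles work as a tumour contrast agent in this model, giving substantially greater enhancement at 6 h than the chelate at equal gadolinium dose, and hence a useful delayed imaging window. Claiming higher peak contrast would additionally require scans in the first minutes after injection.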